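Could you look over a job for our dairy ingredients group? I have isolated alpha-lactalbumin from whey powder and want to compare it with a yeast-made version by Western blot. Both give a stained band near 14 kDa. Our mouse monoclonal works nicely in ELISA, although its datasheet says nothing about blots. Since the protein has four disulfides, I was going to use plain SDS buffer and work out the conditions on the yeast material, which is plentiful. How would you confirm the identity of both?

Work out the conditions on the whey protein itself, both reduced and non-reduced. A monoclonal can recognize a recombinant under conditions that leave the natural protein invisible. The antibody 1C4, for instance, can miss Ara h 2 from roasted peanuts unless it is reduced, yet it sees recombinant Ara h 2 either way. That behaviour is unexplained and may not apply to your antibody, which could even require intact disulfides. Neither the fold nor the ELISA settles the matter.

1. Make 4× buffer with 200 mM Tris at pH 6.8, 300 mM DTT, 4% SDS, 40% glycerol and a trace of bromophenol blue. Make a second batch lacking DTT.
2. Divide both proteins between the buffers, using three volumes of sample to one of buffer. The reduced tubes will contain 75 mM DTT.
3. Heat for 10 minutes at 95 °C. Load 2 µg per lane on replicate gels, leaving empty lanes between conditions because DTT diffuses.
4. Stain one gel with Coomassie to establish that every sample contains protein.
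5. Transfer another to nitrocellulose, block it and apply your monoclonal. Try 1:1,000 initially, followed by alkaline phosphatase anti-mouse at 1:5,000 and BCIP/NBT. Your reagents may need titrating.
6. If you can get a polyclonal against alpha-lactalbumin, probe a further blot with it. It recognizes several epitopes and so depends less on sample preparation.

Keep whichever condition reveals the whey protein. A band near 14 kDa after reduction supports identity even if its non-reduced partner is blank. Where the stain and polyclonal are positive but the monoclonal is negative, suspect epitope recognition before deciding that the protein is missing or misfolded. Finally, do not use monoclonal band strength to compare amounts of the whey and yeast proteins, since the antibody may bind them unequally.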